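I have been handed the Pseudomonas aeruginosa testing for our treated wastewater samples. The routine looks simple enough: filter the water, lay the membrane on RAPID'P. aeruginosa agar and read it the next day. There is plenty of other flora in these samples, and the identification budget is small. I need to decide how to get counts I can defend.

I should restreak every blue, green or brown colony directly on the same agar, and count those that come back in any of those colours. I'll work from membranes with 10–80 colonies, fit up to eight streaks on a plate, and give them 21 ± 3 hours at 41.5 °C.

Including brown will make the largest difference. Following the manufacturer's colour description is tempting, but most real effluent colonies have a brownish cast, and the clean blue or green ones are mostly something else. I would be missing the bulk of my target.

Why spend the extra day? A colony on a filter hasn't shown that it can grow in contact with the medium. Perhaps the membrane limits the selective agents, though that is untested. If about a quarter of my streaks stay blank, I needn't blame my technique. Nearly all P. aeruginosa regrow, so I am cheaply shedding false positives.

The evidence is slim, so I'll first copy all colonies from several membranes onto non-selective agar and identify them. Restreaking should sharply reduce the false share while sacrificing very few true colonies.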